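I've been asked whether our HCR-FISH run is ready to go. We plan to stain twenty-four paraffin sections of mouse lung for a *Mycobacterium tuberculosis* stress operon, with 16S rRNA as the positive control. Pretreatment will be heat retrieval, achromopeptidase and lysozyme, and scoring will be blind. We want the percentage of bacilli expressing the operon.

Everything depends on a routine treatment getting reagent through a compact coat. Whatever stays sealed drops out of the measurement. I remember that coarse cellulose can read low in glucose after the standard acid soak, probably because the acid is slow to get inside.

My compact coat is the capsule plus mycolic acids, and neither enzyme attacks it. Ribosomal RNA is plentiful enough to glow regardless, so the control could pass while we probably miss much of the mRNA. I'd report too low a percentage.

So we aren't ready. I'll obtain the recombinant mycolate esterases TDM hydrolase and lysin B, and strip the outermost layers first, with RNase inhibitor throughout. The order is amylase with pullulanase for an hour, 1% SDS, proteinase K, achromopeptidase, 0.2 M HCl for 2.5 minutes, both esterases for two hours, and lysozyme for one. Heat retrieval moves to the end. Since other labs have had uneven results, I'll first test both versions on spare sections, probing an mRNA that I know is expressed.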